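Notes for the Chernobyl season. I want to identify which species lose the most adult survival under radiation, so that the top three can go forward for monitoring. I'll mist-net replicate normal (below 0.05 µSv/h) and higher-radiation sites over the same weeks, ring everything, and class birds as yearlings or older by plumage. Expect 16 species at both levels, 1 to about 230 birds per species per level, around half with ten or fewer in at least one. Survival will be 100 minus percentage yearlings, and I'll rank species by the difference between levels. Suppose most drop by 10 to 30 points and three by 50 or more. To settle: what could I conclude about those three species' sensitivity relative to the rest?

I couldn't conclude from this ranking that those three are more sensitive. They are quite likely to be the species with the fewest birds.

A single bird gives a survival estimate of either 0% or 100%. With five birds at each level, the standard error of the difference is roughly 30 points, and with 100 at each it is about 7. If every species really lost 20 points, a species with five birds per level would show a drop of 50 or more roughly one time in six. With about eight poorly sampled species, some down to one or two birds, a few such extremes could easily arise by chance, and picking the top three selects for exactly those errors.

I'll fit a binomial mixed model that includes site and lets the radiation effect vary by species, so that poorly supported estimates shrink towards the overall drop. A 50-point fall based on dozens of birds at both levels would be credible. If no species stands apart after shrinkage, I'll monitor commonly caught species with well-supported declines, or net more before choosing.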